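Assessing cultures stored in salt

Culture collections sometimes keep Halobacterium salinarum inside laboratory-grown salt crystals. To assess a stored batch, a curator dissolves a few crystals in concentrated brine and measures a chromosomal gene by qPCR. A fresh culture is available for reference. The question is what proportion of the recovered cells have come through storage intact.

Such readings arise from both living and dead cells, because DNA outlasts its owner. Propidium monoazide (PMA) normally silences DNA in damaged cells, but salt weakens it, and the S-layer apparently obstructs entry. Plain dilution risks bursting survivors.

Instead, resuspend pelleted cells in 2 M NaCl, 25 mM KCl and 15% sucrose, a mixture they tolerate. Add EDTA to 5 mM and, after 10 minutes, confirm that live rods have become spheres. Divide the suspension, adding 50 µM PMA to one portion. Keep both dark for 10 minutes, illuminate at 470 nm for 40 minutes on ice, lyse tenfold in water, and amplify about 580 bp.

Spheroplasting and target length are both essential. Together they suppress dead-cell signal by over ten cycles, whereas one should expect only about six without EDTA, or three with a 100 bp target.

With ΔCt defined as treated minus untreated Ct, the intact fraction is approximately 2^−(sample ΔCt − live-control ΔCt). Support comes from one strain, and stored cells may be fragile, so compare with colony counts taken before spheroplasting.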